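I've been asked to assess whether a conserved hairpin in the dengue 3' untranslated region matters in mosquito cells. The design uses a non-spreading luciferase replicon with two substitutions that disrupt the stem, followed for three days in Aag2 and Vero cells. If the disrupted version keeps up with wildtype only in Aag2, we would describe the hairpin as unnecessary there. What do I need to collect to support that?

I need evidence that the stem is still disrupted in the RNA being copied. Chikungunya gives me reason to ask: a double-alanine replicon that is defective in mammalian cells can give full signal in mosquito cells while its RNA turns nearly all wildtype within three days. Dengue may behave differently, but neither luciferase nor my polymerase-dead control would tell me.

So I'll freeze RNA daily and Sanger sequence an RT-PCR product spanning the hairpin from the day two and day three Aag2 samples. The input transcript and a reaction without reverse transcriptase go alongside. I'll examine both positions for double peaks.

If wildtype bases show up, the reading says nothing reliable about the disrupted stem. I'd try a newly verified clone and sequence that run too. If the traces are purely mutant, I'll use quantitative RT-PCR to confirm amplification well beyond the dead control, then search the coding and untranslated regions for compensation. Any host comparison must also allow for wildtype's performance and the cooler insect incubator.

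I'm adding RNA wells to the plate map before we start.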